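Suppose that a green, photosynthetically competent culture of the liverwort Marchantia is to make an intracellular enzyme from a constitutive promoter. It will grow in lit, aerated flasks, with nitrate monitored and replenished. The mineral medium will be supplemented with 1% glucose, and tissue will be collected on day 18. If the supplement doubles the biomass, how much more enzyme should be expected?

Nitrogen exhaustion in the denser culture comes to mind first, but replenishing the nitrate removes that concern.

The tempting answer, twice as much, treats the amount of tissue as a measure of its contents. This works only if product per gram stays constant. A nutrient can change metabolism and development as well as size, so the multiplier assumed to be fixed may be the one that moves most.

The moss Physcomitrella gives grounds for doubt. In the light, 1% glucose can lower actin5-driven product per gram roughly fifteenfold in about two weeks, despite adequate nitrate and without improving growth. It does so while inducing caulonema, the filament type also induced by auxin, which increases product. If the liverwort suffered a similar fall, even doubled biomass would deliver only about an eighth of the original yield. However, the mechanism is unknown, and another species and promoter may respond differently. No gain can be promised, and a loss is plausible.

The sound procedure is to make sugar-free culture the baseline and require glucose to outperform it. Grow at least three flasks with glucose and three without. Measure fresh weight and enzyme per gram on days 7, 12 and 18, since early agreement would not exclude a later decline. Test auxin separately in sugar-free medium, taking the moss range of 2–10 µM 1-naphthaleneacetic acid only as a starting point. Retain either supplement only if enzyme per gram multiplied by harvested weight exceeds the baseline.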